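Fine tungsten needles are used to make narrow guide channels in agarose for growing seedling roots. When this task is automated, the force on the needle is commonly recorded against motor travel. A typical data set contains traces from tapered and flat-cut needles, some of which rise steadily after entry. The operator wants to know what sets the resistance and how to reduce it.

It is tempting to blame rubbing along the shaft, and lubrication can indeed lower force severalfold. Yet fracture can matter more. A sharp, slender tip tends to split agarose cleanly under a steady load, whereas a blunt one can produce cone-shaped cracks and squeeze the gel, making the slope tens of times greater.

Before choosing a remedy, film entry with a crack-staining dye such as DiI and measure the force of retraction. Sharpen the needle if cones appear, and try lubricant if retraction meets resistance. Published experience is inconsistent, so confirm the benefit in your own gel.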